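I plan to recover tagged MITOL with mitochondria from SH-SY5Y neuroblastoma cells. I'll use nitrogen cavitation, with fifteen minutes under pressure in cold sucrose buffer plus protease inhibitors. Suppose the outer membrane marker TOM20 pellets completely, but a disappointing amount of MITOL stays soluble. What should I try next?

The usual suggestion would be that excessive pressure shredded the outer membrane, but then TOM20 should have strayed too.

Think instead about what remains active once the cells burst. An unquenched mixture goes on converting its starting material until the components are parted. Fish breeders see this when sole semen loses motility within minutes, probably triggered by the urine collected with it.

Your lysate contains p97, an ATPase that may keep pulling MITOL from membranes, so poor recovery could masquerade as poor targeting. Substantial detachment can occur in HeLa homogenates despite MITOL's four transmembrane segments. Your cells and instrument need their own test.

Try 10 µM NMS-873, which inhibits p97, in the lysis buffer against vehicle, without pretreating the culture. Promptly clear nuclei and spin at 3,000 × g, then 100,000 × g. This works as a package, with the inhibitor's role still unproven. If the soluble share doesn't fall, titrate the dose and test whether letting lysate stand raises it.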